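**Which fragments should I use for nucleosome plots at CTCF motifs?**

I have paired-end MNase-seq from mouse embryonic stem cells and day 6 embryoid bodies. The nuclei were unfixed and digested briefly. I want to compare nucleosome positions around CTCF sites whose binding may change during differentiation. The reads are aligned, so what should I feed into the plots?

**Best answer:** Use about 162–188 bp for flanking nucleosomes, omitting 138–161 bp even though it includes 147 bp. Plot 122–137 bp separately. In light native digests, bound CTCF sites can yield fragments that large, so a standard 130–200 bp filter may count factor as nucleosome. Many flanking nucleosomes retain linker and run longer.

Labs' results differ, so check these limits by plotting length against distance from the motif. Central fragments may also include fragile nucleosomes. Before naming them or inferring CTCF loss, run H3 ChIP after light and heavier digestion, and CTCF ChIP at both stages.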